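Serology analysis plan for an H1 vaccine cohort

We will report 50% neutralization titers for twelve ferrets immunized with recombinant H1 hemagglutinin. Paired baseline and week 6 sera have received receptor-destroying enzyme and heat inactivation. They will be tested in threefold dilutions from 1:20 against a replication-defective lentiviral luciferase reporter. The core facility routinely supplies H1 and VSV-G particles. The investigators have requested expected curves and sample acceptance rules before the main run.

The most consequential choice is the specificity control. Ferret sera can neutralize VSV-G even after both treatments, regardless of VSV exposure. Requiring a flat VSV-G curve could therefore exclude valid sera or prompt needless retreatment.

1. We will request particles bearing RdPro, a modified envelope from the feline endogenous retrovirus RD114, as the preferred control. Support for this choice is sparse, and the strength and frequency of VSV-G inhibition are unknown, so both envelopes will be tested locally.

2. We will pilot several baseline and week 6 pairs against RdPro, VSV-G and H1. The cells, backbone and serum treatment will match the main run. Plates will cover all dilutions, especially 1:20, and include background wells and replicate no-serum wells for each virus.

3. We will calculate each virus's percent infectivity independently as 100 × (S − B) / (N − B), where S is the signal with serum, N is the mean signal without serum, and B is background.

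4. We will accept a control that remains near 100% and shows no dependence on serum concentration. The scatter among its no-serum replicates will define the tolerance.

5. We will interpret departures by their pattern. Reduced VSV-G with flat RdPro and no baseline inhibition of H1 probably reflects an effect confined to VSV-G, and the H1 titer will be retained. Reduction of both controls will trigger checks for cytotoxicity and general inhibition. Baseline inhibition of H1 will trigger checks for residual inhibitors and prior exposure.

6. If RdPro cannot be supplied and VSV-G is inhibited, we will assess specificity from each animal's baseline serum. H1 values will remain normalized to no-serum wells, since dividing by an inhibited control would understate neutralization.

7. We will issue expected curves and acceptance rules after the pilot, then fit the main-run H1 curves to obtain titers. Any change in serum source or treatment will require a fresh check.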